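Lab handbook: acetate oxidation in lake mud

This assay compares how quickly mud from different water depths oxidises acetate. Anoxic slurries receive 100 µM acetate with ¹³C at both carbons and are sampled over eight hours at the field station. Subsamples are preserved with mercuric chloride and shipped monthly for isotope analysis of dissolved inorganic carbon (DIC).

1. Withdraw 5 ml at each time, including zero, replacing it with nitrogen. Seal 3 ml in a nitrogen-flushed vial with at least 50 µl saturated mercuric chloride (hazardous waste).
2. Immediately freeze the other 2 ml, unpoisoned, at −20 °C. This step matters most, because cells can survive heavy poisoning and oxidise leftover acetate while awaiting shipment. Autoclaved controls cannot expose this.
3. Measure labelled acetate, S, in the frozen portions to establish what the incubation really consumed.
4. Acidify the vials and determine excess ¹³C: E = [DIC] × (measured ¹³C atom fraction − natural fraction).
5. Reject and report vials where E exceeds 2 × (initial S − remaining S) beyond combined measurement error, since each acetate supplies only two labelled carbons. Lower values are normal because cells also assimilate carbon, so small failures can pass.
6. Fit retained values against time, correcting for withdrawals, headspace, dilution and acetate's labelled fraction.
7. Before using unfamiliar mud, add label to poisoned slurry water and compare immediate with month-old readings, because no dose is known to work everywhere. If E rises, improve fixation or ship sooner.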